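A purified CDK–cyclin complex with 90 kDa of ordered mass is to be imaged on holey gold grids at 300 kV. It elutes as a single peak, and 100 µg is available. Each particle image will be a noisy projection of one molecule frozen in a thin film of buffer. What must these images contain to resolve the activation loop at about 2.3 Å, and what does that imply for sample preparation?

Each projection supplies one central plane of Fourier space, so reconstruction requires many directions. CDK–cyclins can instead present one face, probably by adhering to the film's surface. Tilting by θ, with random in-plane rotation, sweeps that plane through latitudes ±θ. Coverage is therefore 4π sin θ/4π = sin θ, just half at 30°.

Hence the particles themselves must turn. Before freezing, add 200 µM lysine-rich additive peptide (the cyclin B1-like 21-mer) to 0.4 mg/mL protein. This remedy is empirical and lightly tested, so confirm broad coverage in 3D against peptide-free grids, using at least 500 movies each, before collecting fully.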